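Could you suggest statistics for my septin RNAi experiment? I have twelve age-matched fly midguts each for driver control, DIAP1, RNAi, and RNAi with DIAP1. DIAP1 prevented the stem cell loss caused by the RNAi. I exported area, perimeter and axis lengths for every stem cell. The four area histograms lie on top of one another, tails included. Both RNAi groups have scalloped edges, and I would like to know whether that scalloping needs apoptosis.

You can compare the genotypes directly, using all your cells. Extra care is needed when DIAP1 itself enlarges stem cells, since larger cells tend to have more convoluted edges and can pass for a defect that survived the block. Your area histograms coincide, including the one for DIAP1 alone, so size cannot account for a difference between groups and matching on it is unnecessary.

Calculate each cell's form factor as 4π × area/perimeter² and its aspect ratio as major axis divided by minor axis. A lower form factor without a higher aspect ratio points to scalloping, as opposed to simple stretching. Take the median of each measure per gut, giving twelve replicates per genotype.

Use Mann–Whitney tests to compare RNAi with the driver control, then the combined genotype with DIAP1 alone and with RNAi alone. Show the gut medians and effect sizes.

The preserved stem cell numbers indicate that DIAP1 worked. If scalloping is about as strong in both RNAi groups and exceeds that with DIAP1 alone, conclude that it is probably largely independent of apoptosis. This does not exclude other kinds of cell death.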